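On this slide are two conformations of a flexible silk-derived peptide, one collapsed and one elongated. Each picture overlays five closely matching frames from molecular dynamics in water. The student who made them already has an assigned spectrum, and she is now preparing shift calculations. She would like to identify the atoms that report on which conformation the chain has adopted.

Each frame records one instant of a constantly rearranging hydration shell. Feed five such shells into DFT, and the shifts scatter enough to blur the conformations together. She should therefore use continuum solvent alone. Absolute amide proton shifts get worse, but shared bias subtracts away, while scatter stays. She should test all atom types, seeking means more than 3.29 pooled standard deviations apart, and start with inexpensive predictors like SPARTA+, which rival DFT here. Not every lab finds this, so check on your own peptide whether adding waters widens the spread.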